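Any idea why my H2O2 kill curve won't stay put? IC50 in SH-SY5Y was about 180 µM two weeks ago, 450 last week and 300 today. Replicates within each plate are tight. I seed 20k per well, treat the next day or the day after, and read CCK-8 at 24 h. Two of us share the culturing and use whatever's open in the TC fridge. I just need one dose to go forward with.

My best bet is that you're switching between media with and without pyruvate, which destroys peroxide. Tight replicates point to differences between runs, in this order:

1. The medium varies. Check the open bottles for sodium pyruvate, then reserve a pyruvate-free bottle for challenges, with a fixed serum lot and percentage.

2. Cell number at treatment varies. An extra day gives you more cells to clear peroxide, raising the IC50. See whether the 450 run had two days, and always treat 24 hours after seeding from similarly confluent flasks.

3. The peroxide varies. Steady decay wouldn't explain the IC50 coming back down, but swapping stocks or leaving it in medium could. Dilute one 30% stock freshly in water, and dose within minutes of adding it to medium.

To tell these apart, run fresh peroxide curves on one plate, comparing the open media at 20k and 40k cells per well. Change to fresh medium before adding CCK-8.

I wouldn't choose a dose from the existing curves. Fix those conditions, run 50 to 800 µM on three separate days, and take the dose leaving about 50% viability. If you must start now, or it still drifts, use 150, 300 and 450 µM, deciding beforehand to analyze the dose whose peroxide-only control is closest to 50%.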